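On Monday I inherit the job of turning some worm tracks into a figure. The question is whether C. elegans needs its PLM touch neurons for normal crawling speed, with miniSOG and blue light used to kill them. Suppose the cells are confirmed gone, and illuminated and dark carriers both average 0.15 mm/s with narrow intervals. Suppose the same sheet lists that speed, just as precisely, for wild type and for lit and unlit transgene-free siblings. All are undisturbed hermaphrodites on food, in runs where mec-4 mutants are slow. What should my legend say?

I need to think about what the matching speeds mean. A null misleads when the dark carriers are themselves impaired, and worms with touch-neuron miniSOG can be slow in the dark. The evidence is one strain, with results differing among labs, so what counts is how the line in hand compares with normal worms.

That comparison is already on the sheet. The dark carriers keep up with their transgene-free siblings, so nothing that comes with the transgene is slowing them. They also keep up with wild type, which rules out a slow background. The lit noncarriers show that blue light alone leaves speed unchanged, and the mec-4 animals show that the assay detects the slowing I care about.

My control is therefore healthy, and the ordinary reading holds. I will plot speeds by plate and report the illuminated-minus-dark difference with its confidence interval. The legend will say that the PLM neurons are dispensable for normal crawling speed on food.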